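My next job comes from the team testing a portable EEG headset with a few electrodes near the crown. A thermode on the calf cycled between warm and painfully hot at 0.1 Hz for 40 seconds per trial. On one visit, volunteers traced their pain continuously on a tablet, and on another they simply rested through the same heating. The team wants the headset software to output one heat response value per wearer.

If I program a harmonic sum, the output could rise just because someone is using the tablet. Continuous rating can add activity at 0.2 and 0.3 Hz with little change at 0.1 Hz, whatever hardware records it. My default output will be the fundamental.

I must check that the headset's high-pass cutoff is around 0.02 Hz or lower. Then I will strip out short recurring deflections, which can masquerade as a slow wave, treating both visits alike. The cleaned trace is raw − A + B. Here A is the raw trace after a 0.5-second moving mean, and B is A after a 2-second median filter and a Gaussian with a 1-second full width at half maximum.

With L as trial-averaged log power, the output is L(0.1) − [L(0.075) + L(0.125)]/2. I will trust it only if it is reliably positive across wearers and phase coherence exceeds chance.

Support for this approach is still narrow, so I will compare the visits at each frequency. Any harmonic I add must be present in, and estimated from, the resting visit.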